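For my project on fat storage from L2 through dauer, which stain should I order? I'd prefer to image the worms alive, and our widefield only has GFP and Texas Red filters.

Order the green fatty acid analogue C1-BODIPY 500/510 C12. Worms eat it with their food and incorporate it into lipid droplets, so you can image them alive through your GFP filter. Dauers don't feed, so keep the animals on dye from hatching and they will carry the label into dauer.

Make a 5 mM stock in DMSO and freeze it in dark aliquots. Dilute it in M9, spread it over OP50 lawns to give about 1 µM in the agar, and let the plates dry in the dark before adding synchronised L1s. Before imaging, move the worms to an undyed lawn for 30 minutes to clear the gut lumen, then mount them on 2 to 3% agarose in about 10 mM levamisole. Dauers respond slowly, and 0.1 µm polystyrene beads on a 10% pad will help hold them. Set the exposure on your brightest stage and keep it fixed.

Include unstained worms at every stage, because gut granules autofluoresce in green. They also take up dye and are usually the brightest spots in late non-dauer larvae, whereas in newly formed daf-2 dauers the bright spots are mostly droplets. Check your own stages and type of dauer in a glo-4 background, which lacks gut granules: droplets should persist. If autofluorescence is troublesome, or you expect to use GFP reporters, choose BODIPY 558/568 C12 instead, which is usable through Texas Red though not perfectly matched. Avoid feeding Nile Red, which mainly labels gut granules in live non-dauer worms.

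On a widefield you can follow distribution and overall signal, but out-of-focus light will make small or crowded droplets hard to size. Brightness also depends on feeding, which changes a lot between L2 and dauer, so I'd add a bottle of Oil Red O and confirm the main differences in fixed animals by brightfield. If droplet size becomes the main question, get a DHS-3::GFP strain, which outlines intestinal droplets, and borrow some confocal time.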